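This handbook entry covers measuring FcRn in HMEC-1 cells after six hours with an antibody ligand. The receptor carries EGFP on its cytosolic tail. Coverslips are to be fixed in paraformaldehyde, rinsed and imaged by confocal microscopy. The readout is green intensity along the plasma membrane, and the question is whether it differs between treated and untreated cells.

1. Confirm the compartment being scored. FcRn-EGFP can be undetectable in ligand-containing lysosomes of fixed cells, so questions about late compartments need permeabilization and LAMP-1 staining. This assay scores the plasma membrane, where the tag faces the cytosol and meets neither luminal acid nor lysosomal proteases.
2. Fix as usual and rinse into neutral buffer, because fixation alone suffices there.
3. Image both groups and untransfected cells with identical settings, so that intensities are comparable and background is known.
4. Subtract background and compare the membrane signals directly.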